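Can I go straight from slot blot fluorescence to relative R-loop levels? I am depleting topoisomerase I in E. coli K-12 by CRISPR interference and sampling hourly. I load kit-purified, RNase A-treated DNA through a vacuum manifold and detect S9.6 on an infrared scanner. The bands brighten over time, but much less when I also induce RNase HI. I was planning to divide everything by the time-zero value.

Your antibody also detects double-stranded RNA, which can escape RNase A, increase during depletion, and decrease with RNase HI induction. Neither your rescue nor your normalization distinguishes it from hybrids.

For every time point in both series, digest two 300 ng aliquots with 2 units of RNase III each, including RNase H in one, for three hours at 37°C. Repurify and load equally. Plot the RNase III band minus its matching double-digest band as a semiquantitative hybrid estimate. If the double digest is not almost empty, digest longer, and never count that remainder.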